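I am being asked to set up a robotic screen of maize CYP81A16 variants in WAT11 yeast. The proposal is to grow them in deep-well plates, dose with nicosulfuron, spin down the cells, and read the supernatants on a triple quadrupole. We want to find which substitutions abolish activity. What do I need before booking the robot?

I need membrane preparations. Even active CYP81A16 can leave no detectable nicosulfuron product in the medium, so working variants could look dead. Its microsomes do hydroxylate the compound. I can't generalize that preference, because pinoxaden can show product only in cultures with certain wheat enzymes. If we add substrates unvalidated in microsomes, negatives will get 24-hour feeding beside an empty vector, however good their expression. For this screen, I'll use microsomes plus NADPH, requiring clear nicosulfuron product from wild type and none from empty-vector or no-NADPH wells.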